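Finding most genes of a bacterial bile acid pathway in stool, a hasty analyst declares the pathway present. In short bowel syndrome this is often wrong, probably because other bacteria carry similar genes.

Likewise, α-smooth muscle actin (αSMA) identifies activated fibroblasts in injured mammalian hearts, but in zebrafish hearts whose regeneration is blocked with a metalloproteinase inhibitor, the extra stained cells lack a fibroblast label. Both identifiers have been trusted beyond their proven range.

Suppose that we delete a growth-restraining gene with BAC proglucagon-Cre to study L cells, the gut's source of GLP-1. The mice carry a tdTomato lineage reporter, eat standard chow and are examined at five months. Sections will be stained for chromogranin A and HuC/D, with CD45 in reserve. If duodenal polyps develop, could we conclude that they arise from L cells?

Here too, one identifier defines a cell type, so anything else it selects will have its behaviour credited to that type. The driver corresponds to the actin stain, and L cells to the wrongly blamed fibroblasts.

The conclusion would be premature. This driver also recombines in hormone-negative mesenchymal cells that appear in villus cores after birth. Their origin is uncertain, but they can apparently drive polyps when the tumour suppressor Lkb1 is deleted. Endocrine, neuronal and leukocyte stains would leave them unidentified.

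Stain five-month-old knockouts and reporter controls for GLP-1, vimentin and αSMA. Score the lamina propria, the connective tissue beneath the epithelium, as a primary compartment. If it is labelled, test gene expression and recombination in separated epithelium and stroma. Where both express the gene, reproduce the polyps with an epithelium-restricted driver before blaming L cells.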